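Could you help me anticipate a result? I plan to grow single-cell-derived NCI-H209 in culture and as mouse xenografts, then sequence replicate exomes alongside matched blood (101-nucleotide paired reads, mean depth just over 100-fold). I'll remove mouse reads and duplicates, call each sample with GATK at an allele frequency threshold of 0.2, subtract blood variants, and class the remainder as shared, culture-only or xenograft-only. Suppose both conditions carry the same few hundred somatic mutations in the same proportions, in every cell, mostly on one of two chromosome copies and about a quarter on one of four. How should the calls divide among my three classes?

If I picture myself as one of these cells, I carry the same mutations through weeks in flask or mouse, and the minutes of harvesting leave their proportions untouched. Once I am lysed, though, only about a hundred fragments represent each site, drawn afresh for each library. Could that draw hide a mutation?

On one of my two copies, a mutation gives about 50 reads in 100 and almost never falls below 20. On one of four, it gives 25, with a standard deviation of about 4.3, so it misses the threshold roughly 10% of the time. Uneven coverage and reference bias probably raise that to 15–20%. The chance of passing in exactly one of two samples is then about 18–32%, which is substantial for a quarter of my mutations.

So despite identical genomes, I expect roughly 92–95% shared calls, with 2–4% culture-only and 2–4% xenograft-only. For 300 mutations, that means around ten falsely private calls on each side, mostly at four-copy sites, and a few missed altogether. Requiring agreement across replicates would reduce these counts. Before calling anything private, I would inspect the other condition's raw reads without the threshold, where these variants should appear just below 0.2.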